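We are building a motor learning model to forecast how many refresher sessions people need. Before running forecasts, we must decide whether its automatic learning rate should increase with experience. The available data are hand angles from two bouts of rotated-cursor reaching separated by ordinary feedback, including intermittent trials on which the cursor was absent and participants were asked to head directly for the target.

Hand angle sums implicit adaptation and aim: H = I + A. A probe retaining fraction λ of aiming reads P ≈ I + λA, so between bouts, ΔP ≈ ΔI + λΔA. Strategy recall makes early ΔA large, inflating the fitted rate even when ΔI ≤ 0.

Therefore, collect new data. Either obtain A from reports on every reach and fit H − A, or remove aiming with an ignored, clamped cursor. Confirm with aftereffect blocks. Because washout feedback also lowers subsequent I, estimate the experience term against first-exposure controls given matched ordinary feedback.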